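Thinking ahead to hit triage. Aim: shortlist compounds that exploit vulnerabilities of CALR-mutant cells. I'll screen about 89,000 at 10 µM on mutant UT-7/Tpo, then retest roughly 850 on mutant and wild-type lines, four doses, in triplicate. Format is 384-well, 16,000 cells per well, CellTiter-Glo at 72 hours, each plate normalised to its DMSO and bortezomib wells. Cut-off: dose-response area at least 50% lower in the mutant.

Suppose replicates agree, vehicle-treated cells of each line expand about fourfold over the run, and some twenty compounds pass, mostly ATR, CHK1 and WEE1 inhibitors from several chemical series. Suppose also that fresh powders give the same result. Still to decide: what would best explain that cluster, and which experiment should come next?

Let's draw the targets first. ATR activates CHK1, and CHK1 and WEE1 restrain CDK activity, protecting troubled replication forks and delaying mitosis. We have several chemical series converging on that one function, and fresh powders agree, so impurities or a shared off-target are poor explanations.

We should ask whether the mutant simply divides faster, since more passages through S phase would sensitise it to these drugs. Halving the dose-response area would take a substantial difference, yet both lines expand fourfold, or about two doublings. We would also expect antimetabolites and other general antiproliferatives to crowd the list. Growth rate therefore doesn't account for this cluster.

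Next we ask whether the dependence belongs to CALR or to something else acquired when this line was derived. One pair cannot separate those, although nothing here points to a clonal accident. That limits how widely we generalise, and we can address it in the follow-up.

Our best explanation is that the mutant cells carry more replication stress and depend more heavily on the ATR–CHK1–WEE1 checkpoint, so we shortlist the cluster. Next we treat independently derived mutant and wild-type pairs with a selective CHK1 inhibitor or vehicle for a few hours, in matched medium, and measure γ-H2AX and phospho-RPA alongside EdU and DNA content. We expect more damage per S-phase cell in the mutants, before death begins. CHK1 knockdown can then confirm the target, before we move to primary patient cells.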